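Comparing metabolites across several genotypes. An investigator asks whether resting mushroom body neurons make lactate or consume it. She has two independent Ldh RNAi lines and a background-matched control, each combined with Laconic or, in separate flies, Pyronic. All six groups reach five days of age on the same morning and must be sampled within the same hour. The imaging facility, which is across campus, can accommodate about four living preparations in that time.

Fix the brains during the sampling hour and carry slides to the facility. Imaging live would scatter collection across hours or days, and it is unnecessary because relative resting differences remain detectable after brief cold fixation.

Dissect in PBS with short, equal delays. Fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, then rinse and mount identically. Excite near 458 nm, record both sensor emissions, and unmix the background. For each brain, calculate R = YFP/CFP separately in each lobe, since pooling dilutes local effects. Higher R means less metabolite with either sensor.

If the neurons use Ldh to make their resting lactate, knockdown should raise Laconic R and lower Pyronic R. Expect this in the Ldh-rich γ lobes, with no change in α lobes. Opposite shifts argue against a shared fixation artifact.

Support for the procedure is narrow, and it yields neither concentrations nor flux. Verify sensitivity by bathing fresh brains in 40 mM lactate or PBS before identical processing. Lactate should lower Laconic R.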